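Six hours after replating, untreated MC3T3-E1 bone precursors show a clear band of spliced Xbp1, a stress marker. By the next day they are back at baseline. Spreading may be the trigger, through membrane tension. I could easily have called that culture unhealthy.

I have also been reading about primary vascular cells, which express plasmids weakly, probably because foreign DNA sets off an innate alarm that silences the gene. In each case, something the experimenter has just done passes for a property of the cells.

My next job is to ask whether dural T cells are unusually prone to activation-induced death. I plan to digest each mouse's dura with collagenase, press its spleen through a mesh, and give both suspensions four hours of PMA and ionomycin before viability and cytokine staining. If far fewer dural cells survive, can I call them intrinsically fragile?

I would be judging resilience immediately after taxing it, and recent handling can lower survival by itself. Collagenase digestion is my version of replating or transfection, and only the dura gets it. It probably sensitises cells to stimulation, so I could be creating the fragility that I meant to discover.

I will stimulate the dura intact for four hours with brefeldin A present, then digest for 30 minutes. That reportedly preserves viability much better, on one laboratory's unquantified evidence. Spleen stays in suspension, so the organs still won't be strictly comparable. First I will run matched duras in both orders, recording absolute live CD4 counts. If prior digestion is responsible, stimulating whole tissue should rescue cells.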